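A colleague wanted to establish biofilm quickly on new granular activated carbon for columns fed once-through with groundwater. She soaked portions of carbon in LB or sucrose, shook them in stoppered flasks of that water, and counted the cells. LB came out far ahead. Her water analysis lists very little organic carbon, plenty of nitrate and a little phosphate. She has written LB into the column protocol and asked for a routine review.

The flasks received one filling of water, whereas the columns will receive fresh water all day. In a flask, sucrose-fed cells run out of nitrogen or phosphorus, so LB wins by bringing its own. Under flow, minerals keep arriving while sucrose stays adsorbed, and sucrose can give several times more biofilm than LB.

Before choosing, she should calculate each element's supply per gram as concentration × flow × time ÷ dry carbon mass. A preload of 10 mg substrate carbon per gram needs at most roughly 1.2 mg nitrogen and 0.26 mg phosphorus. If eight days of flow come near that, she should use sucrose. If they fall far short, she should increase the flow or compare both preloads in small flowing columns.

To load, she can shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours, then rinse briefly and pack. Biomass should peak around day eight, and its advantage fades within about two months. The evidence comes from one groundwater, so she should count attached cells against an unloaded column.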